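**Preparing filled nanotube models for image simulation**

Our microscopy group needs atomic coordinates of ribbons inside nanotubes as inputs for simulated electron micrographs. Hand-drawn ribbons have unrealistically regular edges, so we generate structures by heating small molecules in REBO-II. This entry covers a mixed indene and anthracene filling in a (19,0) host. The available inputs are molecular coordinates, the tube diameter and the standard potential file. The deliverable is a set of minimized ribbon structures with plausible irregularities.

1. Build a flexible, periodic host with about 33 guest carbons per nanometer as a starting load. Add wall–guest carbon Lennard-Jones interactions (ε = 0.00284 eV, σ = 3.4 Å) to supply the missing dispersion.

2. In a copy of the potential, change only the C–H attractive exponent β from 1.4344 to 1.54 Å⁻¹. This is the decisive setting. The default 4.53 eV bond holds hydrogen too tightly for nanosecond fusion, while about 3.8 eV frees some and retains enough to terminate the edges. Weakening it much further for speed favors cages and inner tubes.

3. Check the well depth of V(r) = (1 + Q/r)A·exp(−αr) − B·exp(−βr) after any C–H edit. Aim for 3.7–4.0 eV, because small parameter changes have large energetic effects.

4. Retain all liberated hydrogen, since newly formed edges must be able to capture it.

5. Run NVT with a 0.1 fs timestep and 0.01 ps damping. Ramp at 100 K/ps to 3000 K, hold for 1 ns and minimize. Higher temperatures destabilize the wall.

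6. Repeat for β from 1.50 to 1.57 in 0.01 increments, as a coarser grid can miss the usable range. These settings rest on limited experience with short (18,0) tubes, so this wider host needs its own scan.

7. Record hexagons, mean guest-atom distance from the best-fit plane, and carbon-bound hydrogen per guest carbon. Seek many hexagons, using 0.6–0.8 Å and about 0.3 hydrogens as guides. Ring counts alone cannot distinguish a sheet from a shell.

8. View each candidate. Lower β when bare edges curl together, because too little hydrogen is staying attached. Raise it when hydrogen-rich fragments remain. If nothing fuses, run once without hydrogen; fused rings then identify C–H chemistry as the barrier.

9. Generate several packings, because their influence is untested, and rescan whenever loading, temperature or duration changes.

10. Label the exported coordinates with β. They come from a tuned, catalyst-free model and are not evidence of growth rates, mechanisms or product preference.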